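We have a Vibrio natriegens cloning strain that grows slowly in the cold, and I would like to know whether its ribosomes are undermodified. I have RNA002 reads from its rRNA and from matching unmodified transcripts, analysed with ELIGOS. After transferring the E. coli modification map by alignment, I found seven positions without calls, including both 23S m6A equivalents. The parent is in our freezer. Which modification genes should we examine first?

An ELIGOS call arises when a modification makes the basecaller err more often than it does on unmodified RNA. That effect depends on the surrounding sequence, so a fully modified site can be silent. Your seven positions could be lost, silent or never modified in this species.

Chemistry will not sort them. In E. coli, this workflow normally calls m6A2030 but misses m6A1618, all three m5C sites and m4Cm1402. Even that pattern has mixed support across labs, so establish your own before choosing genes.

1. Thaw the parent and match the growth conditions, library preparation, basecaller and analysis. This matters most, because it shows which individual sites you can see.
2. Begin at an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less. The odds ratio divides the native error-to-correct ratio by the transcript's. Tune both cutoffs on well-supported sites in the parent.
3. Search about five nucleotides each way, since signals spread. A call beside a known site does not establish a new modification.
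4. Label a position undetermined if the parent also lacks the call or coverage is poor. If it is well covered and called only in the parent, it is a candidate loss or reduction. Judge each m6A separately.
5. Compare each candidate's error rate across the three samples. A transcript-like rate supports loss, an intermediate one suggests partial modification, and a parent-like one suggests a cutoff artefact. These rates are only semiquantitative.
6. Sequence the gene and promoter for each surviving candidate, which means the rlmJ homologue for the A2030 equivalent. Confirm with a site-specific assay such as oligonucleotide mass spectrometry, preferably with knockout and complemented controls.

The undetermined positions could still matter for cold growth, so assess them by mass spectrometry if you need a complete answer.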